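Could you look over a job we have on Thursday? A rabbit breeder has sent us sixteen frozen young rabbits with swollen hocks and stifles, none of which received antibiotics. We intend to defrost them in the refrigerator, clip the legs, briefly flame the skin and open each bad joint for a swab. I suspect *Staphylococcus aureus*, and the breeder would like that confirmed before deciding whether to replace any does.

Add 70% alcohol ahead of the flame. Bacteria in stubble and skin folds can survive short heating, and defrosting may increase their numbers. Since *S. aureus* also lives on rabbit skin, carrying it inward could falsely confirm your suspicion.

1. Leave the body cavities closed. Begin each rabbit with an apparently healthy opposite joint, prepared exactly like the swollen ones.
2. Clip, remove loose fur and dirt, and wet the skin with the alcohol.
3. Once it has evaporated and all flammables are well away, flame for 2–4 seconds.
4. Enter with an unused sterile blade and rub the joint lining without brushing the incision. Submit the swab in Amies medium that day.
5. Open the joint fully and describe any lesions.

Expect some contamination anyway. Your diagnosis is convincing if diseased joints give abundant pure *S. aureus* and controls seldom do. Apparently healthy joints can be infected too, so use histology for ambiguous animals.

This advice comes from limited piglet experience and may transfer imperfectly. Check the percentage of mixed cultures in your first few rabbits before defrosting the rest.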